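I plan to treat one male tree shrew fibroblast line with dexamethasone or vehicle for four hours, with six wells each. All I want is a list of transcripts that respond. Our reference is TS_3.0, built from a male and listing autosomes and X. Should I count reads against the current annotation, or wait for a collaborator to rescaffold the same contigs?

A male reference with no Y entry does raise a question, since sequence left without a home can be attached to the wrong chromosome. TS_3.0 has megabases of apparent Y within X and chromosome 26. In a comparison of sexes, genes there look like male-biased X or autosomal genes, although females don't carry them.

For that to mislead, either the groups must differ in their chromosomes or the conclusion must depend on location. Your wells all share one genome, and you are asking only which transcripts change. A Y transcript that doubles will double whatever its address. Use the current annotation, run your normal treated-versus-vehicle analysis, and report the responding transcripts.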